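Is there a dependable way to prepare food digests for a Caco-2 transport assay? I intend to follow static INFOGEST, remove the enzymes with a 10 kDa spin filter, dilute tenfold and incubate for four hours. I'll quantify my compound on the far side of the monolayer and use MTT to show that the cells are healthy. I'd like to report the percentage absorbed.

Your percentage could include material that simply leaked through. That preparation lowers the monolayer's electrical resistance (TEER) in two to four hours, and MTT usually gives no warning.

Switch to a 3 kDa filter, spinning the clarified digest at 4,000 × g for 60 minutes at 4°C. Quantify your compound before and after this step, then pass the filtrate through 0.22 µm and make your tenfold dilution. Record TEER at the start, halfway and at the end. For each later reading, calculate (current/starting TEER) ÷ (the same ratio in identically washed medium-only wells). You need 0.80 or more at both times, plus viability of at least 80% of control.

Is it certain to work? No. It works for yogurt and biscuit digests, but canned mackerel can fail at two hours despite passing at four. Outcomes also differ from lab to lab, and performance with very fatty or polyphenol-rich foods isn't established.

So try every digest on your own monolayers first. Dilute and retest any that fail, and report transport for those that pass with adequate recovery.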